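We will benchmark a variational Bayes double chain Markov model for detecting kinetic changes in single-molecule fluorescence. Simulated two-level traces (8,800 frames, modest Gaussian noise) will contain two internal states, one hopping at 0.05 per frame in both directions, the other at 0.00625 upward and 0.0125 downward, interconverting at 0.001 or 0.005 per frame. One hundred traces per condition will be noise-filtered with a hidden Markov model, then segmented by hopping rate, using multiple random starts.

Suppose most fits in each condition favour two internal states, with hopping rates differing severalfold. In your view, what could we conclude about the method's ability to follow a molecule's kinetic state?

Segmenting a sequence by its transition rates relies on each segment containing enough transitions to identify it. Your traces have many frames, but hops are scarce. The fast state hops once per 20 frames, while the slow state dwells for 160 and 80 frames in its two levels. At a switching rate of 0.001, an average visit lasts 1,000 frames and contains roughly 50 fast hops or eight slow ones. At 0.005, it lasts 200 frames and contains ten fast hops or fewer than two slow ones.

Long quiet stretches are themselves informative, but you need roughly 100 frames or more to distinguish one from a chance pause in the fast state. About 10% of visits are shorter than that at 0.001, against about 40% at 0.005. Many visits will therefore be missed or merged in the faster condition, even though the longer ones provide ample evidence for two states across 8,800 frames. Noise filtering should matter much less, since even fast dwells average 20 frames.

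You could conclude that the method detects two kinetic regimes in both conditions, but that result does not show that it follows the molecule's state through time. I would expect good tracking at 0.001 and noticeably poorer tracking at 0.005, with lost short visits, misplaced boundaries and inflated segment lifetimes. Compare the decoded paths with your simulated truth, reporting frame accuracy and the fraction of visits recovered by duration.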